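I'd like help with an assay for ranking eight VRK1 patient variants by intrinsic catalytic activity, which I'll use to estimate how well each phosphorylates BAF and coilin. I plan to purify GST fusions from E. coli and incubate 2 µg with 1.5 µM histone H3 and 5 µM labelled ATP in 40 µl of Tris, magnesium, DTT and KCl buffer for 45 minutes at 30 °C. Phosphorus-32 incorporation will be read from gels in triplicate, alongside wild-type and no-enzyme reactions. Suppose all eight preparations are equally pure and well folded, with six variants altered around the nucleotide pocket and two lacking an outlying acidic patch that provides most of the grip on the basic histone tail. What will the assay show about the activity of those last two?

Let's write down what makes a band: the kinase must bind H3 and then transfer phosphate. With substrate below saturation, the rate depends on both steps. The six pocket variants presumably keep their grip on H3, so their differences should mainly reflect ATP binding and chemistry. The other two have lost most of that grip, even though their active sites may be entirely normal.

How much would that matter? At only 1.5 µM H3, we cannot count on saturation to compensate. As a rough illustration, if losing the patch moves the Km from 5 to 50 µM, the rate falls about eightfold with no change in catalytic turnover. Equal purity and folding do nothing to prevent this. BAF and coilin present different surfaces and need not depend on that patch, so the deficit cannot be carried over to them.

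Now let's check the amounts. Two micrograms of a roughly 72 kDa fusion is about 28 pmol, against 60 pmol of H3 and 200 pmol of ATP. That is only about two histones per enzyme, with 45 minutes to react. Wild type could reach a plateau and let slower variants catch up, while autophosphorylation also consumes ATP. This could shrink the apparent defect and compress the whole ranking, but it would not turn the signal into a measure of intrinsic activity.

We should expect those two variants to label H3 weakly and look catalytically impaired, when what they have lost is histone recognition. Their intrinsic activity may be near wild type, and this assay cannot establish it. We should test all eight directly on BAF and coilin, using much less enzyme and time points in the linear range. An H3 titration would separate Km from maximal turnover, with autophosphorylation as a supporting check. Normal BAF or coilin phosphorylation alongside weak H3 labelling would confirm a substrate-specific defect.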